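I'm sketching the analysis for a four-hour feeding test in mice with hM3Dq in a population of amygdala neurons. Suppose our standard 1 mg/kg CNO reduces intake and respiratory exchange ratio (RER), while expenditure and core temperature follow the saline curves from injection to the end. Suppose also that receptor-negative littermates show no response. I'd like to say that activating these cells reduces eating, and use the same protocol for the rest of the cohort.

What could stop me from saying that? I know that a routine CNO dose can suppress a mouse more generally. With hM3Dq in BDNF neurons of the medial solitary tract nucleus, males given around 1 mg/kg become cooler and expend less energy. Their reduced eating is then hard to interpret, and the answer is to find a lower effective dose that spares both measures.

In the case I'm imagining, though, both measures stay normal for the entire test, including the early hours when I would most want to look for a dip. My standard dose already meets the condition that a search for a lower one would aim to satisfy. However the cooling arises in that other circuit, there is none here to account for my feeding result. The unresponsive littermates also argue against CNO alone reducing intake.

I would describe the RER fall as accompanying the reduced intake, since eating less lowers it. On those readings, I'll conclude that activation reduces eating and continue at 1 mg/kg.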